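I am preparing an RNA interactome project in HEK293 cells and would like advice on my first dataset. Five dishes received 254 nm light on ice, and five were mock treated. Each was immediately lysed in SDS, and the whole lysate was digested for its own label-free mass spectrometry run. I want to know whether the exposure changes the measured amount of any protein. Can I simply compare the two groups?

Yes, run an ordinary differential abundance analysis with the mock dishes as controls. Separate controls become misleading when you isolate a phenol interphase and read enrichment as RNA binding, because crosslinked complexes increase the free protein recovered there. That situation calls for pooling labeled cells before extraction and confirming an RNase-dependent gel shift. You digested whole lysates, so there is no interphase in which that carryover could occur.

1. Check digestion quality, identification counts, and agreement among dishes.
2. Log-transform and normalize the intensities, keeping proteins measured in most replicates. Inspect proteins missing from only one group separately.
3. Apply a moderated t-test with the dish as the unit of replication, including preparation batch in the model if needed.
4. Control the false discovery rate, and report fold changes with confidence intervals.

Describe any hits as changes in measured abundance. UV can modify peptides so that they escape identification, so check whether a protein's peptides move together before concluding that its amount fell. Your existing ten samples suit this question, and you do not need isotope labeling.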